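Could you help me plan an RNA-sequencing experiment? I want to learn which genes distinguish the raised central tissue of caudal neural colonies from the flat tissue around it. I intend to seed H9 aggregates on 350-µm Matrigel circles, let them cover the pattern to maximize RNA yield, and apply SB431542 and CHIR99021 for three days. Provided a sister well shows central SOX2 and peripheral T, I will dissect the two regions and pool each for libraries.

Start induction before the circles are covered, and get your RNA yield by pooling more colonies. Fully covered islands mostly develop into domes, which lack the distinct projection and flat base you mean to separate. They usually pass your SOX2 and T check too, so you could pay to sequence the middles and margins of the wrong structure.

Seed roughly 250,000 cells per well in a 12-well plate, feed with mTeSR1 the next morning, and switch that afternoon. Islands that are at least half occupied but still have open matrix are suitable. Within that range, more cells tend to produce longer protrusions, which should help your dissection. Use 10 µM SB431542 and 3 µM CHIR99021 in neural induction medium, renewed daily.

On day three, examine the sister well in confocal side views as well as reading its markers. You want a localized elevation surrounded by flat tissue, as opposed to one curve from edge to edge. Commit a batch to library preparation only after seeing that profile, and dissect only its protruding colonies.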